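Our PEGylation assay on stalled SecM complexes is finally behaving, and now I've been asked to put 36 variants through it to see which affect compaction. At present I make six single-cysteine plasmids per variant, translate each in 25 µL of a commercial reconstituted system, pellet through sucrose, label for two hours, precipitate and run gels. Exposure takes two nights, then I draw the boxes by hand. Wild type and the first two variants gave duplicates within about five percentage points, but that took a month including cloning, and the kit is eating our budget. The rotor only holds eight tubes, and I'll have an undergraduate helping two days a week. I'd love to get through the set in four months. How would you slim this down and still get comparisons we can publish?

I'd screen all 36 at three cysteine positions, then do the full scan on only the four or five most informative variants. Pick two from the steep part of your wild-type curve, probably 25 and 30 residues from the P-site, and one fully exposed, around 40. The third gives each variant's own plateau. Extended SecM variants can plateau lower than wild type, so raw labelling can make them look more compact.

Replace cloning with synthetic fragments carrying the promoter and ribosome binding site, amplified with common primers, and cut translations to 5 µL. Three positions in independent triplicate comes to 324 reactions, or about 1.6 mL before controls.

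Try dropping the spin and precipitation too. Dilute into cold magnesium-containing buffer, label for your usual two hours with PEG-maleimide well above the kit's thiol concentration, quench with DTT and load. On neutral gels, scoring only peptidyl-tRNA excludes released chains. If free PEG smears the lanes, restore the precipitation. If you still need pelleting, three spins a day covers the screen in about fifteen working days.

Spend the first three weeks confirming that the shortcuts reproduce your three existing datasets within about five points. Allow six for screening and the rest for follow-up. Your undergraduate can handle PCRs and gels, with exposures overlapping and a fixed box template for quantification.

Divide each variant's two inner values by its plateau. Higher ratios mean less compaction. Include wild type in every batch, report differences from its ratios, and set your hit threshold beforehand from replicate scatter. In the full scans, go inward to about 20 residues and compare where labelling falls to half the plateau. Record stalling efficiency too, since weakly arresting variants may give unreliable ratios and need stopless templates.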